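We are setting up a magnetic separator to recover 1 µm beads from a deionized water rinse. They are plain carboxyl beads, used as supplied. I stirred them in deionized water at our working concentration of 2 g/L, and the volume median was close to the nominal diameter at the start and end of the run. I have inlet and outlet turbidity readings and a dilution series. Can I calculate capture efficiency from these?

Convert the turbidities to concentrations with your dilution series, then calculate efficiency as 1 − Cout/Cin. Subtract the water blank and stay within the calibrated range.

Water becomes a misleading test liquid with RNA-loaded oligo(dT) beads, which can agglomerate in it within minutes while remaining single in high-salt SDS buffer. Yours are plain carboxyl beads without RNA, which stay dispersed in water, as your sizing confirms. Water is also your real process liquid, so report the result as the single-bead capture efficiency at that flow.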